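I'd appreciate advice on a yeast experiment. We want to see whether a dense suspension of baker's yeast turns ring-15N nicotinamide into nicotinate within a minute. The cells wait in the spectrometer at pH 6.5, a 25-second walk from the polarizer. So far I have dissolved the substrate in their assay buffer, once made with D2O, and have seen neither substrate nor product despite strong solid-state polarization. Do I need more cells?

More cells cannot restore a missing substrate peak. The polarization is probably disappearing in the corridor, where this nitrogen relaxes within seconds near neutrality, even in D2O.

Give the journey its own solvent: normal water, 40 mM Tris, 0.2 g/L EDTA and around 0.15 M NaOH, brought to pH 13. Aim for a measured 12–13 in the receiving vessel. That alone should preserve signal, without protective compounds or a portable magnet. The low pKa is misleading, since relaxation continues to slow many units above it. Drop the D2O, which costs both T1 and polarization under basic conditions.

Titrate beforehand the acid needed to reach pH 6.5. Add it only at the spectrometer, mix completely, inject onto the yeast and start recording at once. Rehearse this, because even four seconds in the stray field can take most of your signal.

Base also makes nicotinate, so keep it out of your stock and run a cell-free blank. Not every group finds the same benefit, so compare that blank with one carried at pH 6.5 before using cells.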